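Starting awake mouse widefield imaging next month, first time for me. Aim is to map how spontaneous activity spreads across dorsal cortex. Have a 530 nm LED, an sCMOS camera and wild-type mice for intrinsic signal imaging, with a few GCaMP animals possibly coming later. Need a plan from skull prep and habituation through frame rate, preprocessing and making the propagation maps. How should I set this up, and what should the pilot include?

Use the wild-types to establish the rig, but plan on GCaMP for neural propagation, since 530 nm reflectance reports blood volume, which lags activity by roughly a second.

- Fit a headplate and coat the intact skull with clear cement, under anaesthesia with analgesia. Allow a week's recovery.
- Habituate over 7 to 10 days, building from 5 to 45 minutes.
- Record ten-minute runs at 30 Hz, below saturation, with synchronised face video.
- Motion-correct, align to the atlas, mask large vessels, calculate fractional reflectance change and filter at 0.02 to 0.5 Hz.
- Map cross-correlation lags, separating rest from movement.

Pilot three mice on two days, including whisker stimulation as a positive control and a static target to catch LED flicker. Leave room for interleaved 470 nm excitation, keeping green for haemodynamic correction.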